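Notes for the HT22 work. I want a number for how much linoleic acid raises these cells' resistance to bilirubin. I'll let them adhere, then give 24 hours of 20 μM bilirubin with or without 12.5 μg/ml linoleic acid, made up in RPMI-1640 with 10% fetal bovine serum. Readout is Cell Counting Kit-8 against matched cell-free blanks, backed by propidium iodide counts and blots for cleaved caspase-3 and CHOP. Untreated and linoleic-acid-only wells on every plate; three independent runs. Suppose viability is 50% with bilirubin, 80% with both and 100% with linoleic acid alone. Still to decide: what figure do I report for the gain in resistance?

Could linoleic acid simply be holding bilirubin outside the cells? My dose is about 45 μM, and the serum supplies roughly 30–40 μM albumin, with several strong fatty acid sites per molecule. Nearly all the linoleate should therefore be bound, leaving far too little to form aggregates that compete with albumin for bilirubin. Fatty acids can also alter albumin's hold on bilirubin, but adding only one or two per albumin should have a modest effect. Heavy loading would displace bilirubin and worsen toxicity. Reduced exposure seems an unlikely explanation for this much rescue.

I also wonder whether the additions distort the readout. Bilirubin absorbs near 450 nm, but my matched blanks cover that. Linoleic acid could boost dye reduction through metabolism, yet alone it reads 100%, and propidium iodide counts check death independently.

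I'll report that linoleic acid co-treatment raised viability by 30 percentage points, from 50% to 80%, preventing 60% of the bilirubin-induced loss, calculated as (80 − 50)/(100 − 50). That figure applies to 20 μM bilirubin and 12.5 μg/ml linoleic acid for 24 hours in 10% serum. I won't call it 1.6-fold resistance, because a fold change in tolerated dose requires bilirubin dose-response curves.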